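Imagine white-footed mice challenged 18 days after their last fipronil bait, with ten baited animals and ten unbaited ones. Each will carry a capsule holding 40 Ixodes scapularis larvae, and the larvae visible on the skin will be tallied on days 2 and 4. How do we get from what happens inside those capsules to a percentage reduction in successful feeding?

Each tally is a snapshot, so the first minus the second equals departures from view minus arrivals into view. If three larvae fed and dropped while three others appeared, the difference would be zero despite three successful meals.

Subtraction does undercount feeding in both groups, and the share it misses is greater on baited mice, probably because dead larvae remain attached while late or hidden ones offset departures. Efficacy depends on the ratio of treated to control feeding, so unequal shares do not cancel. When protection is partial, the result is some 10 to 15 percentage points too high and can reach 100% with ticks still completing meals.

We therefore need a count that new arrivals cannot reduce, and a running total of detached, replete larvae is one. Cage each mouse above its own water moat. Remove replete larvae morning and evening through day 4, and beyond while live ones feed. Call the control mean C and the baited mean T. The bait prevents C − T of every C recovered feeders, so report 100 × (C − T) / C alongside each mouse's total.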